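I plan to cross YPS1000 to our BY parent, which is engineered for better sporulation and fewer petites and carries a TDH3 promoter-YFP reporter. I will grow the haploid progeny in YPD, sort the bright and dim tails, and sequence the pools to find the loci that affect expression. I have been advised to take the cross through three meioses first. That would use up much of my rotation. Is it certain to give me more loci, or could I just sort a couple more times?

No, it isn't certain, because results differ between labs, but it is the right default. In this kind of cross, three meioses reveal considerably more loci than one, and two extra sorts do not make up the deficit. Sorting acts on the net effect of each inherited block of linked alleles. Repeating it strengthens signals and can add small-effect loci, but leaves most peak positions and directions unchanged. Further meioses shorten the blocks themselves.

Here is a plan that also measures your own gain.

1. Sporulate the hybrid on potassium acetate until at least 50% of the cells have sporulated.
2. Digest for one hour in 200 µL of 0.3 mg/mL 100T zymolyase. Wash, then vortex in water for two minutes so that the spores stick to the tube wall.
3. Rinse gently and sonicate for 10 seconds in 0.02% Triton-X. Save part of this first generation as your one-meiosis population.
4. Mate the rest overnight on YPD and repeat until you have completed three meioses. Do not select on fluorescence along the way.
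5. From each population, collect over a million haploids of one mating type and grow them in YPD.
6. Gate the middle 80% by size and sort 100,000 cells from each 5% tail of size-corrected YFP. Also run a random sort that ignores fluorescence.
7. If time remains, regrow for 20 hours and re-sort each pool in its own direction, twice, treating both populations alike.
8. Sequence the pools, call peaks from the allele-frequency differences between bright and dim, and estimate the false discovery rate from the random sort.

Expect clearly more peaks from three meioses at the same false discovery rate. Keep the extra cycles for later crosses if you see that, and otherwise put the time into sorts or replicates. For this rotation, schedule the three meioses and the comparison first, and fit re-sorting into the days left.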